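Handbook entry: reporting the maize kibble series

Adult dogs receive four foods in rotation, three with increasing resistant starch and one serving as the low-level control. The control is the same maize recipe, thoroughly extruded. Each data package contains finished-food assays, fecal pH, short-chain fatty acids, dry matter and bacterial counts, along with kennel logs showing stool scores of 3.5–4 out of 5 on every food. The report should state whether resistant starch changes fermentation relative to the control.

These data arise when starch escapes digestion and colonic bacteria ferment it into acids. Comparisons can mislead when a control contains around 45% dextrose, which can cause diarrhea, probably osmotic, and thereby raise pH, lower acids and alter microbiota. Only tolerated diets should then be compared. Here the control is cooked starch and stools are normal, so use the standard analysis.

1. Include the stool summary, because it documents tolerance of all four foods.
2. Divide wet acid concentrations by the dry matter fraction, so that moisture does not affect comparisons.
3. Fit diet and period as fixed effects and dog as a random effect, since each animal is sampled repeatedly.
4. Keep the control and report all pairwise contrasts, adjusted for multiplicity, to show whether responses follow assayed resistant starch. Mention processing differences, since these may contribute.
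5. Report the estimates as diet effects, even if small. A fourfold range at low levels may do little to total acids or microbiota. Results vary among labs, so check your own confidence intervals before declaring an effect absent.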